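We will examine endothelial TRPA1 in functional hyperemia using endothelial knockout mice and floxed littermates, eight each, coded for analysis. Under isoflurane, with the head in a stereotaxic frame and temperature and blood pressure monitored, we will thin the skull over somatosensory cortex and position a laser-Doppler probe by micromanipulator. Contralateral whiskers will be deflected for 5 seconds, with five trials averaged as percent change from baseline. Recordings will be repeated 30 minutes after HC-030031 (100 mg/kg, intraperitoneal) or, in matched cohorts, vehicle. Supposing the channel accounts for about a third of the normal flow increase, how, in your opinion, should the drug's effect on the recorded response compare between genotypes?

I'd begin with what each genotype has left to block. Floxed mice retain endothelial TRPA1, whereas knockouts have already lost its contribution. HC-030031 also reaches TRPA1 elsewhere, including sensory nerves, but gentle whisker deflection depends on low-threshold mechanoreceptors rather than TRPA1-bearing nociceptors. I'd expect little effect by that route, and the treated knockouts would reveal one.

I also wonder about isoflurane, which dilates cerebral vessels and can activate TRPA1. Since the readout is percent change, a drug-induced fall in resting flow could inflate the response. To hide a one-third loss entirely, though, baseline would have to fall by about a third too. That seems unlikely, because isoflurane's dilation largely works through other mechanisms, and raw baselines from the fixed probe would show it. Drift over the extra 30 minutes of anaesthesia is covered by the vehicle cohorts.

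So I expect the drug to reduce the response by up to about a third in floxed mice and do little or nothing in knockouts, relative to vehicle. For illustration, a 24% flow increase would fall to about 16% in controls, while knockouts would start near 16% and stay there. That genotype difference in drug effect would support an endothelial site of action.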